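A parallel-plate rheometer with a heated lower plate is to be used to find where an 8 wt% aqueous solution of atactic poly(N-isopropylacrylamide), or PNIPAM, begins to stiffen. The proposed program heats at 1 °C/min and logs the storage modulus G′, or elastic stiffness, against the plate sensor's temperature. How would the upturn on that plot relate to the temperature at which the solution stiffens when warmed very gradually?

Let T(r) be the liquid's actual temperature at the upturn for heating rate r, and let e(r) be the sensor reading minus the liquid temperature. The recorded onset is R(r) = T(r) + e(r). Subtracting a slow run from a fast one gives

ΔR = ΔT + Δe.

The usual downward correction assumes that the liquid trails the sensor and makes ΔR positive. Nothing in the equation guarantees that sign. For 5.5 wt% aqueous atactic PNIPAM in a cup-and-bob fixture, ΔR is negative at 1–2 °C/min. Subtracting a lag allowance c then enlarges the gap from |ΔR| to |ΔR| + c. The same would follow here if the shift carries over, but that is unsettled for plates at 8 wt%, and labs disagree even about the original effect.

So measure ΔR. Run 0.2 and 1 °C/min twice each, with a fresh loading every time and a strain within the linear range. Keep 1 °C/min if ΔR lies within the repeat scatter and the curve features you need survive. Otherwise, reduce r until R stops changing and those features return, and report that value.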